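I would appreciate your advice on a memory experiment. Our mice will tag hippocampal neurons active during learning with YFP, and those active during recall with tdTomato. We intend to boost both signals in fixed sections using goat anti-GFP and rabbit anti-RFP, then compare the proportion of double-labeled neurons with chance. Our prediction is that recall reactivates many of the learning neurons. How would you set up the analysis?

What catches my eye is that both tags will be read through antibodies, and that a red stain in YFP neurons is exactly what you predict. One goat anti-EGFP and rabbit anti-RFP combination makes cultured cells containing only EGFP appear double-positive. I would not assume that YFP and tdTomato sections share the problem, but if yours do, they will show above-chance overlap without any reactivation. Red-only neurons would give no warning, as dsRed cells look normal under the affected stain.

Before the analysis, obtain sections from mice that carry the YFP tag but no tdTomato gene. Mice that merely skip recall could still express some tdTomato. Include tdTomato-only sections too. Apply all primaries and secondaries to both, and image them exactly as you will the experiment.

If the YFP-only neurons turn red, adopt a different antibody combination, repeat both controls with it and stain fresh sections. Make the comparison with chance only on a stain that keeps YFP-only neurons out of the red channel and shows tdTomato-only neurons cleanly.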